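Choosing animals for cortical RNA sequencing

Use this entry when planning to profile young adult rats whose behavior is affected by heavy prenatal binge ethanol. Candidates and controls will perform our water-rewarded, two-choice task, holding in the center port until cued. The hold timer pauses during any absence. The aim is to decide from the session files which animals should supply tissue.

Because the timer only pauses, rats can leave and return without registering an error.

1. Count pre-cue returns without a reward-port visit per trial, excluding correction trials. Exposure raises these in at least one strain, most visibly during long holds, without clearly raising premature entries.
2. Keep entries as a separate main outcome, because they can catch sex differences that returns miss.
3. Record the returns as "hold breaks," since they have not been shown to measure impulsivity.
4. Select animals using preset criteria for each score, because entries alone would overlook the exposure effect.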